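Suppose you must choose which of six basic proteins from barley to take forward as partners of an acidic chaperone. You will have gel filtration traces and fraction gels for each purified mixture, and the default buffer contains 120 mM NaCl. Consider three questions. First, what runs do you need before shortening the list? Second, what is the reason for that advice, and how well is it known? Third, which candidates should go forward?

First, compare 5 mM NaCl with the default, including single-protein controls and precipitation checks, or you could discard real binders.

Second, salt weakens charge attraction. Adenovirus hexon and lactoferrin hold at 5 mM and largely separate at 10 mM. Their salt sensitivity is established even without a column, but resin sharpening the drop is only a possibility. Barley proteins may differ.

Third, require co-elution, since missing proteins may be stuck to resin. Test negatives in solution before discarding them. Advance co-eluting candidates, confirming low-salt hits without resin and leaving their physiological relevance open.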